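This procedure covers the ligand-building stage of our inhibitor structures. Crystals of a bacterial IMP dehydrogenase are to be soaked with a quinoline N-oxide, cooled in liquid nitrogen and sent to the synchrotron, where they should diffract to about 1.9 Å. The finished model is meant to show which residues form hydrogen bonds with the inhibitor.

1. Remove the site's waters and calculate a difference map before adding the ligand, or a simulated-annealing omit map if it is already built. This matters most, because the N-oxide oxygen can turn up on a ring carbon, and restraints will keep the wrong isomer looking neat.
2. Orient the ring from its outline and substituents, since a flipped pose could mimic a moved oxygen.
3. Find the oxygen. Density adjoining nitrogen supports the N-oxide, while density 1.2–1.4 Å from a neighboring carbon indicates migration. An absent peak settles nothing.
4. Where migration is plausible, refine both isomers identically with their own restraints (N–O about 1.30 Å, quinolone C=O about 1.24 Å). Judge by local difference peaks, oxygen B-factors and hydrogen-bond partners, as R-free barely responds to one atom.
5. Exclude a migrated oxygen's contacts from explanations of N-oxide potency, because they belong to another molecule.
6. Record both the soaked and the modeled compound, since they may differ. Deposit the isomer the density supports, retaining the supplied one with a statement of uncertainty when the map cannot choose.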